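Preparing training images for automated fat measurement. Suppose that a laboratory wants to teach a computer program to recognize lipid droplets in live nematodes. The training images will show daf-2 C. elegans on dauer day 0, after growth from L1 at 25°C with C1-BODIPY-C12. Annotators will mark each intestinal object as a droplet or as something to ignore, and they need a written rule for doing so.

Instruct annotators to include the brightest structures in the droplet class. In these newly formed dauers, such structures are predominantly lipid droplets. Marking them as gut granules, as experience with adults might suggest, would train the program to reject real fat stores. To test a disputed assignment, image stage-matched daf-2; glo-4 animals, which lack gut granules, using the same dye and settings. A pattern that persists there comes largely from something other than granules. Train with the bright objects included, and require this comparison before applying the program to another stage, strain or protocol.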